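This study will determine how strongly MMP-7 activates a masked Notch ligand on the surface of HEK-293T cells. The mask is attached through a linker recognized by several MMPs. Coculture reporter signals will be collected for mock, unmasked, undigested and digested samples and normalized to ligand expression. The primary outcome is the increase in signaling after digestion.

Undigested signal arises from both imperfect masking and cleavage during culture. HEK-293T expresses MMP-2, -11, -15, -16 and -17, which can cause almost complete activation. Because marimastat suppresses this only partly, both producer and reporter cells will carry sequence-verified knockouts of all five genes.

We will report leak as (undigested − mock)/(unmasked − mock). Given limited evidence and inconsistent findings among laboratories, the analyst must verify that leak matches a length-matched 3C-linker control, which the host cannot cleave, and that digestion restores approximately unmasked signaling.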